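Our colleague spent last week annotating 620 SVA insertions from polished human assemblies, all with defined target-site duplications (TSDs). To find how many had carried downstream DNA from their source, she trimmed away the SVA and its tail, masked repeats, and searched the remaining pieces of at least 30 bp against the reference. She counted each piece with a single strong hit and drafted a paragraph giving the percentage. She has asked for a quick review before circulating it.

The percentage is probably too low, chiefly because of the length and single-hit rules. Genuine 3′ transductions reach down to about 9 bp, and the smallest are often the source's own TSD. Multiple hits can simply mean that the reference holds other offspring of that source. Her sequences are accurate and well bounded, so the following revision is feasible.

1. Rebuild the candidate list from subfamily consensus alignments. Any non-SVA sequence between element and downstream TSD belongs on it, other than poly(A) and the isolated substitutions found in most tails. Drop the masking, since at least half of transductions can be expected to contain repeats. Neither an internal tail nor a second polyadenylation signal is required.

2. Recover the short pieces. Use subfamily and shared variants to choose likely parents, and align each whole insertion to them with flanking DNA attached. Count it if the additional bases match those just past the parent's tail, from the parent's TSD onward. The insertion's own TSD is not evidence. List unmatched pieces as unresolved.

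3. Revisit all strong hits for the longer pieces. Exclude as probable copies those that end in poly(A) or lie with an SVA between one pair of TSDs. The original locus shows neither and generally occurs in chimpanzee. Split composite pieces for mapping, while scoring the insertion once.

4. Check the references and her catalogue for an SVA upstream of each origin. Finding its TSD inside the piece confirms the source, although an unambiguous origin is sufficient when the source is rare or gone.

5. Cluster insertions with a common segment and investigate any disagreement about origin.

6. Control the short calls, whose false-positive rate is unknown. With N candidate parents, a k-base segment gives about N/4^k accidental exact matches. A-rich segments give more, so she should repeat the comparison on unrelated SVA flanks and set her confidence limit accordingly.

The revised paragraph should state the percentage both with and without short events.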